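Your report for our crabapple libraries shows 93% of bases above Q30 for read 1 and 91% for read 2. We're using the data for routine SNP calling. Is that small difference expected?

Yes, that difference is expected, and both figures are good for routine SNP calling. Read 2 usually scores a little lower in Illumina paired-end sequencing because it is read later in the run, after the clusters have been through many chemistry cycles and the opposite strand has been synthesized. A gap of two percentage points gives no reason to resequence or treat the two reads differently.

Q30 corresponds to an estimated error rate of one in 1,000, and many bases below that threshold are still informative. Variant callers take each base's quality into account, so the slightly weaker bases in read 2 already receive less weight.

You can go ahead with your usual pipeline. I would remove adapters with a tool such as fastp, trim poor ends lightly at around Q15–20, and keep reads of at least 50 bases. Process the two files together so that the pairs stay matched, and avoid trimming to Q30, which throws away useful coverage. Then align to the closest good Malus reference with BWA-MEM and call variants with GATK, FreeBayes or bcftools. Mark duplicates before calling if these are randomly fragmented libraries, but skip that step for amplicon or GBS data, where reads share start positions by design.

Depth and mapping quality will matter more to your genotypes than this difference. For diploids sequenced at around 20–30X, reasonable starting filters are a mapping quality of 30, a genotype quality of 20 and at least ten reads per genotype. Also exclude sites with more than about twice the typical depth in whole-genome data, since the duplicated apple genome can produce false SNPs where related regions align together.

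Some crabapples are triploid or tetraploid, so if ploidy is unknown, plot each sample's allele fractions at heterozygous sites before final calling. Diploids peak near one half, triploids near one third and two thirds, and tetraploids near one quarter, one half and three quarters.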